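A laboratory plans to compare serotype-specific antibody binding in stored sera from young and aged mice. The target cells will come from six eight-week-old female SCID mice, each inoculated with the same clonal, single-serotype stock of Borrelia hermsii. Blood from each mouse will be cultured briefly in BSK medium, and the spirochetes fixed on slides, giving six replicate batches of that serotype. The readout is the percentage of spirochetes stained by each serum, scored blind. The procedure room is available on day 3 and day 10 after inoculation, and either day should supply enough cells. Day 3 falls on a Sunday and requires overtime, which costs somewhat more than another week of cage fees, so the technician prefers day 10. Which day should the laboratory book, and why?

Either day supplies enough cells, so the higher yield of a longer infection buys nothing. The question is whether the cells will still be the serotype that was inoculated. The familiar objection to day 10 is that antibody clears the first population and a relapse serotype replaces it. SCID mice lack functional B and T cells, so that objection fails, as does concern about host antibody coating the targets. Leaky antibody production is unlikely to matter at eight weeks.

However, antibody only selects variants. Borrelia hermsii generates them spontaneously by gene conversion, typically at about one per thousand to one per ten thousand cells per generation. Assuming three or four generations daily, another week adds 21 to 28 generations, enough for roughly 0.2 to 3 percent more switched cells. That alone might be tolerable, but nothing specifically clears those variants in a SCID mouse, and any that grow or persist better in blood could reach a much larger share. A clonal inoculum therefore does not guarantee a pure harvest, and the six mice could diverge.

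Brief culture would not restore purity, and blind scoring would not correct for its loss. Because the readout is the percentage of cells stained, a switched spirochete would look like one that the serum failed to recognize. Testing all sera on every batch would balance much of this between age groups, but mixed targets could still compress a real difference or add binding to other serotypes. The extent of drift by day 10 is uncertain, whereas the saving is only the small gap between overtime and cage fees.

The laboratory should book day 3 and pay the overtime. Confidence is high that this is the better choice, although day 10 would not necessarily fail.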